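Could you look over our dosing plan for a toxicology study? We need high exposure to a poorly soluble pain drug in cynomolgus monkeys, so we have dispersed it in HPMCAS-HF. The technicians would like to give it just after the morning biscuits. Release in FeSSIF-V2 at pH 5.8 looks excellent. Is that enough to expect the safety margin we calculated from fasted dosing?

Not yet. After feeding, these monkeys' intestines reportedly run at pH 5–6, and HF barely dissolves toward 5, so the drug can crystallize inside wet polymer. Repeat your test for five hours at pH 5.0, 5.5, 5.8 and 6.0, alongside a crystalline formulation. Divide concentrations by each medium's crystalline solubility, and inspect the leftovers microscopically. Ratios stuck near or below 1 at 5.0–5.5, with crystals present and a pH-insensitive control, warn of lower, much later exposure. The supporting evidence is limited, so compare fed and fasted dosing before relying on that margin.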